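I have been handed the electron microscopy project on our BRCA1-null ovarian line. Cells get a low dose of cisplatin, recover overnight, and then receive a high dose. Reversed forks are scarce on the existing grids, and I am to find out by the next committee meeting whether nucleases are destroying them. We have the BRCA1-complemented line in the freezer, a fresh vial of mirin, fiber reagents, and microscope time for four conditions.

My first thought is to cross pre-dose with mirin. But what would a rescue tell me? The pre-dose may raise PRIMPOL, so that forks reprime instead of reversing. MRE11 acts on that pathway too: mirin reduces detectable gaps and may push forks toward reversal. I could recover reversed forks even if none were being destroyed. I need a different plan.

First, I will measure degradation on fibers under matching treatments, with and without mirin. That means IdU for 20 minutes, CldU plus cisplatin for 60 minutes, and IdU lengths from two-color fibers only. Null cells given the challenge alone are my positive control and should show roughly 30% shortening that mirin prevents.

Second, and most important, my four microscopy conditions will be null and complemented cells, each challenged with or without the pre-dose, all without mirin. Complemented cells protect reversed forks, so a drop there points to reduced formation. They adapt more weakly, so I need enough replicates to see a fall of about a third.

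Third, I will score internal single-stranded gaps on daughter arms in every sample, leaving out those at the junction. Repriming could roughly double the gapped fraction. I will confirm gaps by S1 nuclease shortening of fibers.

Fourth, I will test the cause. Depleting PRIMPOL should bring degradation back in pre-dosed null cells, while overexpressing it in complemented cells should add gaps and lower reversal.

If reversal is low, tracts are short, and mirin rescues both, I can argue for degradation. Intact tracts, extra gaps and less reversal in complemented cells would support suppressed formation, whatever mirin does. Percentages with and without mirin alone justify only the words "mirin-sensitive."

I must also remember that fibers miss short resection, and that this reasoning rests on few cell lines. Redirection is unproven, since mirin might simply stop gaps from enlarging.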